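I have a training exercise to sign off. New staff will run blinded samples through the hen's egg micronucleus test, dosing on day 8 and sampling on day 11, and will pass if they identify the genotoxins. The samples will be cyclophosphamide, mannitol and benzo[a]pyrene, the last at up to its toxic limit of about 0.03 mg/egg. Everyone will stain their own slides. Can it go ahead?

One expected answer depends on a sample that can only be given in traces. Where toxicity shuts off the dose range before a signal develops, flawless technique still yields nothing. Benzo[a]pyrene does exactly this on day 8, so I'd be failing trainees for counting correctly.

The exercise needs the follow-up that real unknowns get: strong toxicity under 1 mg/egg without extra micronuclei means retesting with one dose on day 9. That rule rests on few compounds, but this is one of them. It is tolerated about ten times better then, for reasons unknown, and is clearly positive. I won't accept three daily doses as an alternative, since they have no proven detection benefit.

I'll sign once there are eggs for a day-9 range-finder going above 0.3 mg/egg, solubility permitting, and for three doses up to the new limit with both controls, sampled on day 11.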